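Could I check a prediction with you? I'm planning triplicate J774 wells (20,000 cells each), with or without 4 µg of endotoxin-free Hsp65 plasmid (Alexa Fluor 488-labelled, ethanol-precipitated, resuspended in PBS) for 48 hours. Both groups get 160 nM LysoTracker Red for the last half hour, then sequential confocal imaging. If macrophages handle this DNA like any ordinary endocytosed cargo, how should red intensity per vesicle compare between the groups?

LysoTracker Red accumulates in acidic compartments, so its brightness reflects their acidity and size. Ordinary cargo travels through endosomes to lysosomes and is degraded while the proton pumps maintain the pH. Naked DNA offers little buffering, and you have no cationic carrier to disturb that.

I did wonder whether the Alexa Fluor 488 could create a difference by itself. It would have to neutralise the lumen, carry protons across the membrane or contribute appreciably to the red channel. However, it is a hydrophilic, anionic dye that acts as neither a trapped weak base nor a protonophore, and it is present in small amounts. It is also barely excited by the laser used for LysoTracker Red, so sequential imaging should make bleed-through negligible. Macrophage activation could alter lysosome size or number, but your endotoxin-free preparation removes the main unwanted trigger, and a CpG response would be an effect of the DNA beyond that of ordinary cargo.

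On your assumption, red intensity per vesicle should be about the same in both groups, with plasmid that has reached late endosomes and lysosomes sitting in normally red vesicles. Clear dimming would suggest altered acidification or trafficking, and the label would be an unlikely explanation.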